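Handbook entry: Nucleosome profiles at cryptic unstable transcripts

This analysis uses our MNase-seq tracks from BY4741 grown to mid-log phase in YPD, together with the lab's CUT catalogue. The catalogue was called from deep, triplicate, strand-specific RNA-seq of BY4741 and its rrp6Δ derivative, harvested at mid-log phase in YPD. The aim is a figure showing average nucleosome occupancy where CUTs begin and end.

Most people would start by averaging over the whole catalogue, and here that is correct. Such averages mislead when a list from a less sensitive platform or different conditions includes entries that do not accumulate without Rrp6. Those lists need retesting, with confirmed and unconfirmed entries plotted apart. Our entries were selected for that very response, using sensitive data from the same strain and conditions, so use them all.

1. Load the catalogue and occupancy tracks on the same genome build, because mismatched coordinates displace features.

2. Normalise each MNase-seq replicate for depth, check that the replicates agree, and average them. This stops the largest library from dominating.

3. Extract a 500 bp window around each start and each end, reversing minus-strand entries so that transcription always runs the same way. Leave the windows unscaled, since stretching distorts nucleosome spacing.

4. Average all entries at each position, and add a confidence band by resampling transcripts. The band helps readers judge whether a small dip exceeds sampling noise.

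5. Process protein-coding genes and stable noncoding transcripts identically. They show what clear depletion looks like in these tracks.

6. Inspect any dip for neighbouring genes and nuclease bias. An adjacent promoter can contribute its own open region, and MNase preferentially cuts AT-rich DNA.

7. Compare catalogue boundaries with independently mapped transcript ends. RNA-seq generally places CUT starts more accurately than their ends, and scattered ends can blur real depletion.

8. Report the full-catalogue curve as the CUT profile for this strain and medium. If it is flat around the ends, write that there is no well-defined 3′ depleted region, since individual loci may still have one. Avoid claims about how termination works, because an average occupancy curve cannot establish a mechanism.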